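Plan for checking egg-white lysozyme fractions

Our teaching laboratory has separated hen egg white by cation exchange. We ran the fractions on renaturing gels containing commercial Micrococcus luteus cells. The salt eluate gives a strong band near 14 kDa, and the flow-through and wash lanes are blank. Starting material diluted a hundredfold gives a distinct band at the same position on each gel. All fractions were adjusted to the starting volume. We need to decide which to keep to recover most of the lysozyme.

We will read the gels as they stand and keep the eluate. Blank lanes become misleading when an enzyme cuts the embedded walls too weakly to clear them, as can happen with a minor bacterial autolysin. That situation calls for a less cross-linked derivative of the producing strain. Here, the very enzyme we want clears the existing substrate even after hundredfold dilution, so the standard cells are sensitive enough.

1. We will confirm that equal volumes were loaded and that the diluted starting material is visible on every gel scored.
2. Each fraction will be scored for clearing near 14 kDa against that reference.
3. Blank fractions will be recorded as holding less than roughly one percent of the starting activity each. We will not claim that they contain none.
4. We will check the eluate's purity on an ordinary stained gel and measure recovery from the initial rate at which it clears a Micrococcus suspension, relative to the starting material.

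Once recovery is confirmed, the flow-through and wash can be discarded.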